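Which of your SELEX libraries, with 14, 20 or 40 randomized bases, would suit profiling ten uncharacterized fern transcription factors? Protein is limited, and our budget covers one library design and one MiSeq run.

I would choose the 20-base library. It accommodates most plant transcription factor sites, including many dimers with their spacers and flanks, while remaining easy to analyze at MiSeq depth. If you look for tightly spaced dimers, learn their motifs whole, since one half occasionally differs from the monomer motif.

The 14-base design is better only if you expect compact monomer sites, since longer sites have few positions in which to fit. The 40-base design suits long zinc-finger arrays or widely spaced pairs, but multiple sites per read complicate interpretation. Neither saves protein.

Plan on four rounds, starting with roughly 100 to 200 ng of tagged protein per factor per round, and freeze single-use aliquots beforehand. Keep PCR cycles low to limit bias, and save every round's pool.

Barcode rounds two to four for each factor, and include the input library and a tag-only control. A v3 run yielding about 20 million reads gives roughly half a million per sample, ample for primary motifs. Add around 10% PhiX, particularly if reads begin in constant sequence.

With only one run available, check enrichment first by comparing qPCR recovery against the tag-only control, and give lagging factors another round. If purified protein runs short, wheat germ expression of the tagged DNA-binding domains, with any dimerization regions retained, is a good fallback for primary motifs. Express the full-length proteins if dimer sites matter, because truncation can change spacing preferences.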